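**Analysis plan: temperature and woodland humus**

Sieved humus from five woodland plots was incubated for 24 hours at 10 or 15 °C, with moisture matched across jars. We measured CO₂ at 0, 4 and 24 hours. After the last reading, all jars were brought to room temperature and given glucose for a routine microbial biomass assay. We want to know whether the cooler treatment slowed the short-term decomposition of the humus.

Respiration will serve as the usual index of short-term decomposition. That index can mislead when labile carbon is supplied during the measurement, because microbes may burn the supplement while attacking humus for its nitrogen. Such designs call for ¹³CO₂ partitioning together with ¹⁵N pool dilution. Here the glucose went in after the final reading, so it cannot have displaced native carbon in the respiration being compared. Neither tracer is required.

1. Convert headspace concentrations to CO₂-C using each jar's gas volume, pressure and temperature, allowing for dissolved CO₂.
2. Subtract the starting amount, then divide by dry humus mass and elapsed time.
3. Compare the 0–4 and 4–24 hour rates to check for an early flush caused by handling.
4. For each plot, calculate ln(rate at 10 °C/rate at 15 °C) over the full day. Back-transform the mean and its confidence interval.
5. Summarise the biomass assay separately.

A ratio clearly below one will be read as slower short-term decomposition of humus carbon at the cooler temperature.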